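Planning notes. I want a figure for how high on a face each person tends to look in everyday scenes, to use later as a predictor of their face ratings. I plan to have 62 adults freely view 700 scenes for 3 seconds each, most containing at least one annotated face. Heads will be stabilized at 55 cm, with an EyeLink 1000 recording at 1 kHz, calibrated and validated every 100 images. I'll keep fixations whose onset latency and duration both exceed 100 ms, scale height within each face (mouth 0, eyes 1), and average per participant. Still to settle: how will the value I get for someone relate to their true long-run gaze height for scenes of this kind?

Each person's average should be a close estimate of their long-run gaze height for scenes like these, with some error in either direction.

Three seconds allows roughly eight or nine fixations. Even if only two or three land on a face, that gives over a thousand per person. Fixations within a scene are related, so scenes are the safer unit. With a scene-to-scene spread of, say, 0.7 units, the standard error is roughly 0.03 of the mouth-to-eye distance. Everyone sees the same images, and the latency cutoff removes fixations placed before the scene could guide them.

Could a vertical tracker offset pass for a personal preference? One calibration might be off by a few tenths of a degree, but the head is stabilized and there are seven validated calibrations. Their random offsets should average down to roughly 0.1 to 0.2 degrees, or under a tenth of a unit where eyes and mouth are two degrees apart. That could swap close neighbours in the ranking while leaving high and low lookers well separated. I'll use the participant means as planned.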